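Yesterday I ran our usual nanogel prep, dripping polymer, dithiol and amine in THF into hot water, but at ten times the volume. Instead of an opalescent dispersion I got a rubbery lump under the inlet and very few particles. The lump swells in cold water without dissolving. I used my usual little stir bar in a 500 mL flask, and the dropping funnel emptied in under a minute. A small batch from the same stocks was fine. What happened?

You most likely added the feed faster than that little bar could disperse it, so concentrated polymer coalesced and crosslinked under the inlet. Swelling without dissolving indicates a covalent gel, and the good small batch clears your stocks. The rush of THF may also have cooled the water and weakened polymer collapse.

For the next attempt:

1. Use an overhead stirrer or large oval bar, checking that a drop of dye disperses within a second or two.
2. Feed over 15 to 30 minutes through a fine needle into the fastest flow.
3. Keep the internal temperature at your usual value.
4. Mix small fresh portions so the feed cannot gel while waiting. Keep polymer, dithiol and amine together in the THF, since reagents added separately may not get inside the particles.

Trial this at threefold scale. If lumps persist, pool several small batches.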